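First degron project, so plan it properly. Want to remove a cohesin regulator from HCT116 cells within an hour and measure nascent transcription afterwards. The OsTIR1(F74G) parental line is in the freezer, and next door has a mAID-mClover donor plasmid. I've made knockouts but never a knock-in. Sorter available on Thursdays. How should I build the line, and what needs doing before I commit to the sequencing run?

Tag both alleles in your OsTIR1(F74G) line using Cas9, and allow about three months. Check that the C terminus tolerates tagging, then give the borrowed cassette your own 500 to 800 bp homology arms. Cut near the stop codon, remove that codon and destroy the guide site in the donor. Neomycin and hygromycin versions used together enrich for biallelic clones, provided the parental line is sensitive to both.

Cotransfect, wait three days, then select with about 700 µg/mL G418 and 100 µg/mL hygromycin for 10 to 14 days. Time that to end on a Thursday and sort single cells into three or four plates. Endogenous mClover can be dim, so gate against parental cells or simply pick colonies. Confirm both junctions by sequencing and loss of untagged protein by western, and keep two independent clones.

Before sequencing, blot a time course with 1 µM 5-Ph-IAA (ordinary auxin is the wrong ligand) at 0, 15, 30, 60 and 120 minutes. Look for over 90% loss within the hour, including from chromatin. Untreated clones should match the parent in protein level, growth and cell cycle profile, since tagging alone can reduce function. If either test fails, try the other terminus.

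Then pilot TT-seq labelling by qPCR, using 500 µM 4sU for ten minutes. Sequence three replicates with spike-ins, vehicle controls and ligand-treated parental cells.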